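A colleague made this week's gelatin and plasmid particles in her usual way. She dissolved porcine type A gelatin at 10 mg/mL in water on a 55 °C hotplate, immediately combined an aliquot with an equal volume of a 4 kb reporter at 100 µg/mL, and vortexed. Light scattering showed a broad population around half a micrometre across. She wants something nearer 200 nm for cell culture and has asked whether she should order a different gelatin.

Keep the gelatin, and cool it to 37 °C before the plasmid goes in. Large, uneven particles are what mixing at 55 °C tends to produce, and cooler mixing can be expected to roughly halve their diameter. It seems reasonable that hot, flexible chains would wrap DNA more tightly, but they do not. One untested account is that compaction depends on helices that melt above about 40 °C.

For the repeat, she should still dissolve the powder at 55 °C, using purified water near pH 6 with no salt added. She should then equilibrate the gelatin and her DNA stock at 37 °C, add DNA to gelatin in equal volumes, and vortex for sixty seconds on the highest setting. Because gelatins differ, parallel tubes mixed at 23 and 55 °C are a worthwhile check. The two cooler conditions may prove hard to separate.

Next she should revisit her 100:1 mass ratio. With DNA fixed at 100 µg/mL, gelatin between 2 and 10 mg/mL spans 20:1 to 100:1. Each mixture needs its own diameter, polydispersity index and zeta potential, since a neutral, heavily aggregated mixture can lie between two excellent ones. She should take one with a slight charge of either sign, a diameter of 150–200 nm and an index close to 0.2.

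Only then should the sample return to the heat. Four rounds of 30 minutes at 55 °C followed by 5 minutes in ice water help the particles withstand medium, probably by gelling complexes that have already formed. No chemical crosslinker is needed.

The evidence for cycling is thin and covers only 30:1, so she should verify it with nanoparticle tracking counts of treated and untreated samples, before and after four hours in 37 °C medium. She can hope for several times better survival, while still losing more than half of the particles.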